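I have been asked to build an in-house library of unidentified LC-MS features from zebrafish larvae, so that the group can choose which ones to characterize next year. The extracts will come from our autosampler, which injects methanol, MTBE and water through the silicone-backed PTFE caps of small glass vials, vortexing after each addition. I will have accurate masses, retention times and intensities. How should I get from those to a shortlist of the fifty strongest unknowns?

First I must run blanks through every puncture and vortex, with our caps and with unbacked PTFE discs, comparing ions spaced 74.019 Da apart. Silicone-backed septa treated this way release intense polysiloxanes, which could fill my shortlist. Plain discs cut them more than 100-fold. They need a conical side-port needle, since blunt ones occasionally core them, and they don't reseal, so I'll weigh a pierced solvent vial across our longest wait. If the discs lower the series sharply, I'll switch before extracting any larvae and rank only features from the new extracts.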